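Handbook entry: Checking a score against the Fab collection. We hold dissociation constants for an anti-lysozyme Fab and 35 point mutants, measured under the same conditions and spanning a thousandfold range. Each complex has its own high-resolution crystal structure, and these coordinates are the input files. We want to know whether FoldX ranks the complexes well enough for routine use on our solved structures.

1. Check where the coordinates came from. With modeled variants, a poor correlation can reflect the building program, so a second builder is needed before rejecting a score. Every complex here was solved experimentally, so proceed as usual.
2. Run FoldX's repair and interaction energy calculation identically on each structure, to keep the values comparable.
3. Correlate the energies with ΔG = RT ln Kd, bootstrapping over variants to show the uncertainty.
4. Accept or reject FoldX for this use on that result, since no builder contributed to it.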